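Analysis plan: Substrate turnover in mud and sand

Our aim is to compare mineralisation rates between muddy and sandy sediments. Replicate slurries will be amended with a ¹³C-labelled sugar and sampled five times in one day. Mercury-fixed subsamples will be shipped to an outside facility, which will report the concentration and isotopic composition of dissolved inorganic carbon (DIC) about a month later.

Because even generous mercuric chloride may leave cells respiring sugar in transit, every vial will have an unpoisoned partner, frozen at collection and assayed for remaining labelled sugar.

Before fitting rates, we will calculate excess ¹³C as [DIC] × (measured minus natural ¹³C atom fraction). Its ceiling is the fall in labelled sugar concentration since time zero, multiplied by the labelled carbons per molecule. Vials above that ceiling by more than the combined measurement error will be dropped and reported. Passing will not exclude small storage artefacts, since some consumed carbon becomes biomass.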